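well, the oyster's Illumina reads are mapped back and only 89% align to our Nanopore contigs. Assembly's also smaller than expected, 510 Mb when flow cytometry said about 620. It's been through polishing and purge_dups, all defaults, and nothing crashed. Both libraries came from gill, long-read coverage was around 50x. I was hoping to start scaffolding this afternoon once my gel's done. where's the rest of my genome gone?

Most likely purge_dups removed real sequence, since its automatic cutoffs can misfire on very heterozygous genomes. Before scaffolding, compare size, BUSCO and Illumina mapping (a million pairs will do) before and after purging.

- If completeness and mapping dropped, check the cutoffs against the depth histogram and repurge manually. Expect peaks near 25x and 50x, with the middle cutoff between them. Check sequence discarded as repeats or high coverage too.
- If they barely changed, classify the unmapped reads. Gill carries microbes, and reads from a different oyster also map less well.
- If BUSCO is high throughout, look for excess depth, as collapsed repeats can explain the size gap. In that case, go ahead and scaffold.

If oyster genes are missing even before purging, try another assembler first.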